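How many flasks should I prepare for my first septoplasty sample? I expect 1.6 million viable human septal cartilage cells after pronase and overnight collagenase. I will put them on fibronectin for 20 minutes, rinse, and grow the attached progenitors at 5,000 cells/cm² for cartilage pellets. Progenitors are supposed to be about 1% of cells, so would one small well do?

Prepare three T75 flasks. Fibronectin catches more than progenitors, and about half of fresh septal cells can stick. Expect 0.55 × 1.6 million = 880,000 cells, with room for 70% attachment (224 cm²).

Save the rinsed-off cells and some unsorted digest too. All three tend to grow similarly and become stem-marker positive, and attached cells have not proved better than unsorted ones at making matrix. Compare pellets, collagens I and II, and three-lineage differentiation, because findings conflict on collagen and on unattached cells' multipotency. Experience differs between labs, so verify yield and benefit across several donors.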